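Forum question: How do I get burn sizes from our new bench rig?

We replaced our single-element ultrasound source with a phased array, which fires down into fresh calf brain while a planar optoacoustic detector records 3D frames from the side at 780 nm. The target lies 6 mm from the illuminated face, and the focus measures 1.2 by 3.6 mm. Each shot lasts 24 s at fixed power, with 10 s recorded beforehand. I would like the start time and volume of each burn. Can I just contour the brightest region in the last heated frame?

Best answer: That contour could leave out the center of the burn. Whatever the detector, the signal is proportional to the Grüneisen parameter times absorption times local light fluence. Warming raises the first factor, but coagulated brain scatters more, which probably keeps light out of the core. The center therefore brightens and then fades with the power still on, and its surroundings can overtake it. Look for that interruption of the heating curve.

1. Convert each voxel to (S − B)/B, where S is its signal and B its baseline median.
2. Drop voxels that decline from the moment heating starts, as these are probably limited-view artifacts. Retain those that climb before declining.
3. Average within ellipsoidal shells about 0.25–0.5 mm thick, centered on the focus. Use r = √(x² + y² + (z/h)²), with z along the beam. Your axial-to-lateral ratio h is 3.
4. Read the probable onset from the moment the innermost trace turns down.
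5. Fit A(1 − exp(−t/τ)) to each shell over the 24 heated seconds only, since cooling lowers the signal too. Count a shell as lesioned if it rose above noise, its rise was interrupted, and it fits poorly, initially R² < 0.95.
6. If you later image living animals and motion spoils the fits, flag shells with a minimum slope below −5% per second instead. That cutoff has little evidence behind it.
7. Evaluate V = (4/3)πhr³ at the inner and outer radii of the outermost lesioned shell, and report the range.

The range is coarse and may run small. Light restricts you to depths of 1–2 cm, and vessels can distort the shape. Results are mixed between labs, so confirm the downturn on your rig, check that unsonicated regions stay flat, and calibrate the cutoffs against histology. With another tissue or wavelength, coagulation may raise the signal.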